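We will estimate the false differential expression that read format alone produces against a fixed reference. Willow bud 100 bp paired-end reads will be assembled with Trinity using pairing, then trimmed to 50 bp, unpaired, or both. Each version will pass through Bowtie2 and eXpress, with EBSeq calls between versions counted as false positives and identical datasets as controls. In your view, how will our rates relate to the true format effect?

I'll follow one fragment from the bud to the final call. Extraction, library preparation and sequencing all introduce biases, but every version inherits the same ones, so they cannot create differences between versions.

Next the fragment enters Trinity, and I wonder whether a reference built with pairing puts single reads at a disadvantage. Pairing helps resolve isoforms and paralogues that a lone short read may be unable to distinguish. But Bowtie2 sees only the contig sequences, and a mate that aligned as part of a pair will almost always align alone. What it loses is uniqueness, which is exactly the format effect being measured. Inflation would require many assembly artefacts that specifically penalise single reads, and I see little reason for that. A less redundant assembly might give lower rates, but that would be a different reference. Transcripts that never assembled are missing for every version.

After trimming or unpairing, my fragment may map as before, match several contigs, or fail to map. In eXpress, ambiguous fragments get shared among contigs, so counts shift mainly among close relatives. Here I check the bookkeeping. Keeping both mates as single reads would double the counts, and single reads cannot supply their own fragment lengths. Normalisation absorbs a uniform doubling, and keeping one mate and supplying the known insert size are simple settings, so neither undermines the design.

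Finally, EBSeq sees versions of the same molecules, with no biological difference between them. The identical datasets should give essentially no calls, leaving format as the source of any others. Small shifts will fall below its threshold, but these are not false calls.

I therefore expect your rates to be a fair estimate of the false differential expression caused by format alone, for this reference, depth and pipeline, without material inflation from the paired assembly. The unpaired 50 bp version will probably differ most from the original.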